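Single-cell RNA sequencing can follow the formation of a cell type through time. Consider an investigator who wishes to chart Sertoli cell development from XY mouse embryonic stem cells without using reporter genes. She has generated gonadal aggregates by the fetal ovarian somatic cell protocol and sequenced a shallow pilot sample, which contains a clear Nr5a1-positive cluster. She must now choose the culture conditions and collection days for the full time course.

A trajectory can describe only the fates present in the dish. The ovarian recipe directs even XY cells toward a Foxl2-high state, so deeper sequencing would chart the wrong lineage. WNT must be inhibited after the initial induction.

Run the early stages unchanged, including CHIR99021, preferably with 10% KnockOut Serum Replacement. On day 4, collect a baseline sample and divide the remaining aggregates. Give both groups 20 ng/mL BMP4 and 2 ng/mL FGF9, and give one group 20 μM IWR1 as well. Although BMP favors ovarian development in embryos, Sertoli-like cells form in its presence. Lower IWR1 doses are unvalidated, so any titration should include 20 μM.

Sample both groups on days 6 and 8, treating day 6 as an intermediate stage. Identify Sertoli-like clusters by Nr5a1, Sox9, Amh and Dhh together, with low Foxl2 and Pdgfra. Such clusters should be nearly absent without the inhibitor. Annotate Pax8-positive cells separately, since they also express Sox9. Expression establishes resemblance, while function requires a grafting test, and application to human cells is not established.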